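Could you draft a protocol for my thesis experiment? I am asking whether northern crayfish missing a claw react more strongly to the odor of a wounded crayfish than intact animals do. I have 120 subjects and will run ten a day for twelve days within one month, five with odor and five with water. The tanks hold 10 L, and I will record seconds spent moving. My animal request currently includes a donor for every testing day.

Reduce the request to three donors and process them together. Although the cue is reported to fade within hours, wound rinse frozen promptly still works after about a month. One shared pool takes a quarter of the animals and stops donor identity from changing with the day.

1. Select three donors, with both sexes represented. Chill them for ten minutes and kill them by splitting along the midline. Avoid chemical anesthetics.
2. Cross-section each at both claw palms and three abdominal joints. Run 10 mL of water over each of the two faces of every cut, collecting 100 mL per animal.
3. Filter and mix all the rinse. Fill 25 tubes with 12 mL each and put them at −20°C immediately. This leaves thirteen for checks and spares.
4. On each testing day, thaw one tube and add 108 mL of water. Use it within about 3.5 hours and throw away the remainder.
5. Add food odor, since a resting crayfish cannot slow down, and record five minutes of baseline. Continue only with animals that move for at least 30 seconds.
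6. Add food odor again, release 20 mL of cue or water within about 5 cm of the animal, and record five more minutes.
7. Calculate (after − before)/before for time moving. Compare the cue-minus-water difference between claw groups, balancing the groups across days.

Your exposure is 1 donor/L × 0.020 L ÷ 10 L, or 0.002 donors per liter of tank water. Expect a full response even from working solution at one donor per 10 L, but none at one per 100 L. If both groups respond maximally, pilot strengths between those two, although a graded response there is unconfirmed.

Experience with frozen cue differs among labs. Confirm that your thawed batch gives more negative scores than water, and watch for that difference shrinking. Strong doses could conceal some lost potency, and neither refreezing nor longer storage has been tested.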